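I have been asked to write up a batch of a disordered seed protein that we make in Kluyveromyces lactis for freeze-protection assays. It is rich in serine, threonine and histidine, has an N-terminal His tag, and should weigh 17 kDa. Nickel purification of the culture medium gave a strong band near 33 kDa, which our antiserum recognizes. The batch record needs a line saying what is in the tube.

I can't write "full length" yet. Yeast proteases cut floppy chains, and O-linked mannose can slow a fragment so much that it runs above the whole protein's calculated mass. Nickel capture doesn't settle it, even in guanidine, because tagless pieces can copurify, probably through their own clustered histidines. I'll compare anti-His and antiserum blots, get the band's start by Edman sequencing, and check the other end with a C-terminally tagged version. Until both ends are accounted for, I'll record "apparent mass 33 kDa, antiserum-reactive, possibly truncated."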